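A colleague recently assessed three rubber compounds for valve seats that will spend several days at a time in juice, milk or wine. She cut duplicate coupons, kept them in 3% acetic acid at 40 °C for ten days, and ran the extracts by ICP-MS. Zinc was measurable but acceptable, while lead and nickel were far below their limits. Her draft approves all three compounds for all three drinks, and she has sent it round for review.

The draft supports approval for acidic juice only. It assumes that acid extracts the most metal, which is unreliable for elastomers. Lead release into 50% ethanol can be over a hundredfold greater, and nickel can appear there when acid shows none. Even her wide margins therefore cannot clear milk or wine. Those uses should read "untested" until the following work is done.

1. Test each compound in both 3% acetic acid and 50% ethanol. Acid stays because it usually extracts more zinc and aluminium, and sometimes more lead. Water and 10% ethanol generally extract less and can be omitted.
2. Put fresh replicate coupons in separate polypropylene tubes with 2 mL of liquid per cm², including cut edges.
3. Incubate for ten days at 40 °C. A 24-hour test suits only contact of up to a day and can miss lead that emerges later.
4. Take blanks of each liquid through incubation and preparation, and calculate separate quantification limits, so that contamination is not mistaken for release.
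5. Weigh blotted coupons at the start and on days one and ten. A large gain that then recedes suggests degradation, although a steady weight does not imply low release.
6. Add ruthenium to the recovered liquids as an internal standard and dilute tenfold with 3.5% nitric acid. Sonicate at 70 °C for 90 minutes to drive off ethanol, make up the volume, and run the ICP-MS, correcting dilution errors against ruthenium.
7. Judge every element by whichever liquid gave more, and repeat marginal results. If the valve geometry is known, multiply by the service area-to-volume ratio and divide by the test's 0.5 cm²/mL.

The evidence is too limited to predict ethanol values from acid values, or one compound from another. It also leaves open how well ethanol stands in for milk, so a failure that would disqualify a compound should be confirmed in the drink concerned.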